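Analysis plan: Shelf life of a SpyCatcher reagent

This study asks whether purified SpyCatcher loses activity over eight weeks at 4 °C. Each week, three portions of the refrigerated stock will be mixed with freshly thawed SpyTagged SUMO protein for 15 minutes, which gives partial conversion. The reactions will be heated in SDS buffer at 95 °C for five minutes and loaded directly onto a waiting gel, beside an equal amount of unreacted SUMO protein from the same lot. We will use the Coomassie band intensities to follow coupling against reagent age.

The analysis will use ordinary band-shift densitometry. Timed coupling values can be inflated when boiled reactions are kept for a later gel with both unreacted partners present, because conjugate can apparently continue to form. In this design, the only SpyCatcher being aged is the stock, which contains no SpyTag. Each reaction is separated as soon as it has been denatured, so the schedule needs no change and no validation of sample storage.

1. We will subtract local background and confirm that the bands fall within the linear range.
2. For each reaction, we will calculate the coupled fraction as 1 − U/U0. Here U is the unshifted SUMO protein's intensity, and U0 is the unreacted reference's intensity on that week's gel.
3. We will plot the weekly mean and standard deviation against stock age, starting at week zero.
4. We will estimate the change over eight weeks, with a confidence interval.

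The values will be reported as estimates of coupling at 15 minutes. A decline beyond the assay's variation will be read as a loss of reagent activity under these conditions.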